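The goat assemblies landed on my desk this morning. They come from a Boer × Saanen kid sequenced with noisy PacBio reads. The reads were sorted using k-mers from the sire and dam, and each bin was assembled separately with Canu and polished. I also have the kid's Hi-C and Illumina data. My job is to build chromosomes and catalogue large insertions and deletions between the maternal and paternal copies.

Is there any step here that would clip haplotype-specific sequence? That happens when FALCON-Phase cuts haplotigs down to their alignments against primary contigs. These reads were separated by parent before assembly, so there is no haplotig placement and nothing to patch. I will proceed normally, checking completeness and phasing in Merqury with the kid's and parents' k-mers, then scaffolding each assembly with Hi-C. I can align the maternal and paternal chromosomes directly, call the variants, and confirm the large ones with depth and reads crossing their breakpoints.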